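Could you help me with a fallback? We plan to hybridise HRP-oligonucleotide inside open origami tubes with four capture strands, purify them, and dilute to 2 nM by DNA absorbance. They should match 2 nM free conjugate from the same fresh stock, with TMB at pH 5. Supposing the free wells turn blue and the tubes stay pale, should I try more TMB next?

A dead enzyme stock is the obvious fear, but blue reference wells would rule that out. Look instead at how you set the dose, by counting containers. That predicts catalysis only if each holds one catalyst working at its usual speed. Your absorbance includes empty tubes, and confinement may slow HRP, so you could discard a usable preparation for being pale.

At pH 5, such tubes can be about fivefold less active per mole than free conjugate with o-phenylenediamine, and weaker still with TMB. Labs' results are mixed, though, for untested reasons: HRP in well-loaded closed cages can run 9–10 times faster than free enzyme with ABTS at pH 7.5.

Extra TMB is unlikely to help, since Michaelis constants shift moderately at most. Vary the tubes instead, trying 0.2, 0.6, 2, 10, 20, 40 and 80 nM against your reference in identical buffer and solvent. From blank-corrected initial slopes, divide the rate per mole of origami by the rate per mole of free conjugate. Your working concentration is 2 nM divided by that ratio.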